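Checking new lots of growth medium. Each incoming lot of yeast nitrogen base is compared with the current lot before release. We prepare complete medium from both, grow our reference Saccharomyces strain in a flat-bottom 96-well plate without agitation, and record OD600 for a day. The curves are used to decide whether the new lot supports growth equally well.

1. Inoculate log-phase cells to a final OD600 of about 0.01, determined by spectrophotometer. This matters most, because settled cells must form a continuous lawn. Much thinner starts yield scattered microcolonies, whose positions relative to the beam can mimic a lot difference. Even a thousand founders, with only 3% sampling error, do not guarantee matching curves.
2. Fill wells to 200 µL, because cells in smaller volumes heap up at the center and rim.
3. Read every 15–30 minutes with agitation disabled, since it can gather cells into clumps.
4. On first use of a reader, try several densities in at least quadruplicate, because 0.01 is only a starting point. Adopt the lowest that gives even coverage and superimposed curves.
5. Examine the well floors after a day, before blaming the lot, dispensing or evaporation. Correct distinct colonies with more cells, mounds with more volume or fewer reads, and hollow centers with gentler, more thorough mixing.
6. Repeat any plate with uneven coverage before judging the lot, since its readings partly reflect where the cells lay.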